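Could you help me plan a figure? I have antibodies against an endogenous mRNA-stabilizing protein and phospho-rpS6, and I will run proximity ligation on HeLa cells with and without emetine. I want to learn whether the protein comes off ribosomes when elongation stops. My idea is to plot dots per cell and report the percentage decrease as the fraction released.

Your dots will arise wherever both antibodies find their targets close together. Losing a target, or access to it, can therefore look just like separation.

Emetine does reduce this signal for one RNA-binding protein in HeLa cells, but whether it does so through release is unresolved. Even a clear decrease would not give you a fraction released.

Keep your drug-free cells as the reference, and add a background control. In each condition, measure both your protein and phospho-rpS6. Then run sucrose gradients and blot for your protein to see whether emetine moves it out of the ribosomal fractions. Steady target levels alone won't suffice, since accessibility could change.

If you need to stabilize ribosomes in the reference samples, use cycloheximide at 100 µg/ml for 15 minutes, and confirm that it matches your drug-free dots. It preserves the known protein's signal, unlike an hour at 200 µg/ml.

Write "release" if the targets hold steady and the protein leaves those fractions. Otherwise, label the figure as reduced proximity signal.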